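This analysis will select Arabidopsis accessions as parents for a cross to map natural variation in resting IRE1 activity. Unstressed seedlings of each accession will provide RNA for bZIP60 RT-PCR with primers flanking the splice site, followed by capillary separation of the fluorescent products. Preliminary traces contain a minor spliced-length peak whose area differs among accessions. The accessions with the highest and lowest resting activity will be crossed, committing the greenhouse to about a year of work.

The trait is a faint peak measured amid a large excess of unspliced bZIP60, and that template can itself produce spliced-length product during PCR. Ranking raw areas could therefore select parents that differ only in bZIP60 expression. Parent selection will use corrected values, obtained as follows.

Background will be measured first. Each run will carry replicate genomic DNA reactions sharing the samples' primers, polymerase and cycling. Their input will approximate the unspliced template in the cDNA, with several levels if accessions differ widely. Because genomic DNA has no spliced molecules, its short peak measures the artifact, which template-free blanks cannot do. The double hairpin is only the probable cause, and no fixed background value will be assumed.

Template dilutions will then determine the reporting scale. If both peaks are linear under one set of conditions, we will compute the spliced share of the total molar signal, f for samples and b for genomic DNA. A slower third peak will be treated as heteroduplex and divided equally. The trait will be 100 × (f − b) / (1 − b).

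If detecting the minor peak saturates the major one, percentages will be abandoned because they would be inflated. Synthetic spliced RNA, transcribed in vitro and initially spanning about 1 to 1,000 copies, will undergo the same processing as samples. From the linear region of that curve we will interpolate copies N. The trait will be N × D / m − B copies per microgram, for cDNA dilution factor D, RNA mass m in micrograms, and equivalently scaled genomic background B.

A run will be accepted when DTT-treated seedlings are clearly positive and IRE1 double mutant cDNA corrects to approximately zero. Detection will require an uncorrected signal above the matched background mean plus three standard deviations.

Accessions below that limit will be recorded as having no splicing detected above background, and will be neither ranked against one another nor declared inactive. If none exceeds it, the cross will not proceed on this trait.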